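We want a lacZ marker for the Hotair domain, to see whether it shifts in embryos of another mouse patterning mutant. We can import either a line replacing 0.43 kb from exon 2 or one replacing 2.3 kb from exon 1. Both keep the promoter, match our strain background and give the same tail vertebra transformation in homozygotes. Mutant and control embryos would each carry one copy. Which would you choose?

Losing a copy of Hotair might seem the main risk, but both of your groups will carry the same dose.

The real difference is how much native sequence remains around the marker. A larger deletion gives more confidence that a gene is dead, while raising the chance of losing something that drives or processes its transcript. Matching phenotypes can't reveal that loss, because a phenotype doesn't require the reporter to work.

Your two candidates differ in exactly this way. The exon 2 allele stains the tail bud and genital tubercle, in agreement with the RNA. The near-complete replacement doesn't report expression, possibly because it lacks elements in the first exon or intron, though that hasn't been tested. With it, you could breed for months and have no boundary to measure.

Import the exon 2 line, since you need faithful reporting more than complete ablation. Ask for its breakpoints in writing, as both stocks may be labeled Hotair-lacZ. Before starting the cross, stain about five heterozygotes near day 12.5 for up to 24 hours, including wild-type littermates and a proven lacZ line. Begin breeding to your mutant once the pattern agrees with in situ hybridization in stage-matched wild types.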